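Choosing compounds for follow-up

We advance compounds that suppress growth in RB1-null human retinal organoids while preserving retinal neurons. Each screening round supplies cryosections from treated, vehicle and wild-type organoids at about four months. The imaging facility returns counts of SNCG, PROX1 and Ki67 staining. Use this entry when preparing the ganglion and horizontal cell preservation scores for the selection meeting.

The customary score compares SNCG or PROX1 counts with vehicle, but tumor-like cone precursors can express both proteins. A compound that removes tumor can therefore be rejected for apparently killing neurons.

1. Stain nuclei, Ki67, one neuronal marker and a cone marker together. This matters most, because neither a second neuronal marker nor an adjacent section reliably exposes the tumor cells.

2. Test RXRγ on wild-type sections, because it labels some ganglion cells. If necessary, substitute CRX or OTX2 after confirming tumor labeling.

3. Classify cells through z-stacks, so that neighbors' signals stay separate. Only lineage-positive, cone-negative cells are candidate neurons.

4. Divide double-positive cells by all lineage-positive cells for each antibody and condition, because treatment can change contamination.

5. Score Ki67 in both classes, and check cycling candidates with VSX2, because progenitors can express PROX1.

6. Calculate preservation as candidates per treated organoid divided by candidates per vehicle organoid, because percentages shift as tumor shrinks.

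7. Confirm leading compounds on wild-type organoids, because this scoring has not been benchmarked.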